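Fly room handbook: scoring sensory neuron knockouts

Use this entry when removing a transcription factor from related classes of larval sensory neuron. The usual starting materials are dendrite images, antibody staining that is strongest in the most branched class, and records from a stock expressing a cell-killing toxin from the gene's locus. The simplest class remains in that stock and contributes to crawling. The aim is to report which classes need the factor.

A quick report would declare the surviving class independent of the gene and could miss a real defect. Expression too weak to kill through the toxin can still help build a dendrite.

1. Quantify transcript in that class by fluorescent in situ hybridization, taking mean intensity minus background and checking knockout tissue. This is the deciding measurement, because survival cannot establish absence.
2. Order the classes by expression. If branching follows that order and the survivors express the gene, predict even fewer branches after deletion. The simplest normal arbor can still become simpler.
3. Compare the same marker-identified neurons in the same segments, and count them. Position, mistaken identity and cell loss can otherwise distort the result.
4. Measure crawling speed and stride regularity. A partial defect can leave larvae able to crawl.
5. Restrict deletion to this class before assigning it a behavioral defect, since its relatives also lost the gene.

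This expectation rests on limited work in mice. Check it in a small cross before scaling up.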